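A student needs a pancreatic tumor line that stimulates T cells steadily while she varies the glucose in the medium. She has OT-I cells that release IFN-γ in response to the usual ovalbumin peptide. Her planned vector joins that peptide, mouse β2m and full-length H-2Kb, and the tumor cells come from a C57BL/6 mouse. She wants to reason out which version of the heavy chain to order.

IFN-γ release depends on peptide sitting correctly in a folded groove. Tyrosine 84 closes the end where a tether must exit. Hence Y84A makes room, while Y84C bonded to a linker cysteine secures the peptide.

These solutions can fail when mouse β2m accompanies an HLA-A2/H-2Kb chimera, for which human β2m, native Y84 and H74L are the preferred start. Here the entire heavy chain and its β2m are murine, so the conventional reasoning holds. She should order the standard disulfide-trapped trimer and confirm OT-I activation against an irrelevant-peptide control.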